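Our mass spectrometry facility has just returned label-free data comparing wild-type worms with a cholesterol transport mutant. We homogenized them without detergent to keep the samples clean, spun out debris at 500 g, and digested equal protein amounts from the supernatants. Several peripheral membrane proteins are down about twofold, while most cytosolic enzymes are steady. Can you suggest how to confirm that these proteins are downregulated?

Go back to the step before digestion. That mild spin can sediment membranes with their attached proteins, to a different extent in each strain. The instrument sees only what remains, and global normalization cannot recover the rest.

Solubilize uncleared homogenate in SDS, clean it up for digestion, and quantify your candidates there. Separately, repeat the spin and resuspend each pellet to its supernatant's volume. Process equal volumes identically, without normalizing the fractions to each other, and calculate pellet/(pellet + supernatant) for each protein. Call a candidate downregulated only if its uncleared total decreases. A steady total with more in the pellet indicates redistribution.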